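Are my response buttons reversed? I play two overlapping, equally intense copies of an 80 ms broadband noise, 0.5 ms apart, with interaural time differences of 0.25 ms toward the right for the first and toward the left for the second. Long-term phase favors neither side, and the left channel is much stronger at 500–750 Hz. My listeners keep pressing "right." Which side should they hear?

They should mostly hear right. Plot the whole-spectrum gains, 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, where D is delay and T is interaural difference. Your stronger ear alternates across frequency, so level gives little net pull despite that one band. The overlap itself favors the lead, plausibly because hearing emphasizes rising within-band envelopes, when timing points leadward. Long-term phase hides this. As a check, set D to 0.25 ms, matching T. All level differences then favor the lag, and responses should move left.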